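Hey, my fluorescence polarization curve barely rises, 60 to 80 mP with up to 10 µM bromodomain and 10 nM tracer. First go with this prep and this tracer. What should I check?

My first suspect with an untested pair is the tracer, either binding weakly because the dye interferes, or binding while the dye swings freely on its linker. Bromodomains often bind acetylated peptides with Kd values of tens to hundreds of micromolar, so with a peptide you may only be seeing the foot of the curve.

The quickest check is to add excess known inhibitor at 10 µM protein, such as 50 µM JQ1 for a BET domain. If the signal returns to 60 mP, the binding is specific, so extend the titration toward 100 µM. A curve that keeps climbing means you need a tighter tracer, ideally inhibitor-based. A low plateau calls for a shorter linker, another dye position or a larger protein, such as the GST fusion.

If nothing competes, test the prep by thermal shift with that inhibitor. No stabilization would make me try fresh protein, while a clear shift points back to the tracer. Check it by HPLC too, since free dye compresses the window.

On the next plate, include protein-only wells, and make sure tracer intensity is at least ten times background and steady across the titration. Add 0.01% Tween 20 and keep DMSO below about 0.5%, because it competes for the acetyllysine pocket. If the window stays small, switch to TR-FRET or ITC.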